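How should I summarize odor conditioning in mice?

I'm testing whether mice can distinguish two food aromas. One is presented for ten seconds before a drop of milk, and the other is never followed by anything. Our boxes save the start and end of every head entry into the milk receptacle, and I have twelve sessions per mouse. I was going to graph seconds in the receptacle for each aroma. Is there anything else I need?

Accepted answer: Yes. Identically trained mice may show learning by lingering, checking repeatedly or arriving sooner, and can switch styles, so duration alone can miss learners.

For each trial, compute entries, percent time inside and ten seconds minus first-entry latency, scoring inactive trials zero. Taking one mouse at a time, pool both aromas and all sessions, z-score the three variables, and run principal component analysis. Sign the first component so higher means more approach, then compare its scores between aromas. Graph all three original measures too, and confirm that the component follows that mouse's clearest one.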